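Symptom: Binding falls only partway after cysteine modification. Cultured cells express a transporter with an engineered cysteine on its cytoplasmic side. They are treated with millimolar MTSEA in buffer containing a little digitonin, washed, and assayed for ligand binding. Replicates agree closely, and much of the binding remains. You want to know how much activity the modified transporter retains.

The remaining binding may come from transporters that MTSEA never reached. Although nominally permeant, it can miss cytoplasmic cysteines even at millimolar concentrations.

Repeat the MTSEA concentration series at digitonin doses from zero to beyond 25 μg/mL, normalizing each curve to cells given the same detergent dose without reagent. Choose the lowest dose that gives maximal inhibition, and confirm that those reagent-free cells still show specific plasma membrane binding. Consider partial activity only if inhibition stops increasing with both more detergent and more reagent.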